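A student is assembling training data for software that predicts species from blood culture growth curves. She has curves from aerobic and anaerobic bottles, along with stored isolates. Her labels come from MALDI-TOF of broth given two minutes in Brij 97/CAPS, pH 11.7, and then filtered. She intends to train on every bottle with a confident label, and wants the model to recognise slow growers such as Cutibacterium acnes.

Relabel from colonies first, including the previously unnamed bottles.

1. Why are confident labels insufficient? They may exclude nearly all C. acnes and many Neisseria meningitidis, reportedly lysed by the buffer and lost on filtering. The model cannot learn absent species.

2. Does a thick wall guarantee inclusion? No. C. acnes has one, so each species needs its own tolerance test.

3. How can she check, given conflicting experience elsewhere? She should process seeded blood bottles beside an Escherichia coli control, looking for species that identify only from colonies.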